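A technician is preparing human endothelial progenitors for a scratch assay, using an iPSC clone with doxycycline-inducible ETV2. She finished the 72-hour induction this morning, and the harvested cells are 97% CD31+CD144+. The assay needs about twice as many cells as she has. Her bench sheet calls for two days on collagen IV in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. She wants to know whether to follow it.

1. Should she replate in the B-27 and FGF2 medium as written? Yes, she should expand the cells on collagen IV for two days, then recount them and recheck both markers.

2. When would standard B-27 cause trouble? Its insulin lowers purity while ETV2 alone is converting pluripotent cells. That stage needs a nearly confluent monolayer in plain DMEM/F12 with doxycycline, and Advanced DMEM/F12 is no substitute.

3. Why is it acceptable here? Her induction is already finished and the cells have converted. She now needs growth, which plain medium would not provide.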